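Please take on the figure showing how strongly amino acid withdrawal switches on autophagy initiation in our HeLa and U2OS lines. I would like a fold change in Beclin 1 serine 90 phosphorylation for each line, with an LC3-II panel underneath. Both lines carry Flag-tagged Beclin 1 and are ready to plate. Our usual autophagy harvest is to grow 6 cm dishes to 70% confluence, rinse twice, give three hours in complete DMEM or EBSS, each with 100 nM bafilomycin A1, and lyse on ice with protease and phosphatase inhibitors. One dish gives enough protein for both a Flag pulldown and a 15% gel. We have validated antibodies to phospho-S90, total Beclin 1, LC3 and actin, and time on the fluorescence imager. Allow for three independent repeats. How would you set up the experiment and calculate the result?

The usual harvest is built to accumulate LC3-II, and I am not sure it suits a phosphorylation that can turn over in minutes. Three hours of bafilomycin can disturb lysosomal amino acid supply and mTORC1 signalling in fed cells, potentially raising the baseline and shrinking the fold change. Having it in both arms would not cancel that. By three hours, the starvation signal might also have passed its peak. For LC3-II, however, the same treatment is reasonable, since blocking degradation lets me compare accumulation.

EBSS poses a different risk, because it removes serum and vitamins, and often lowers glucose, along with amino acids. Serine 90 responds to stress signalling, so I could not attribute an increase to amino acids alone. Protein supply is adequate, and phosphatase inhibitors should preserve the signal after lysis. Differences in Flag expression or pulldown recovery should largely disappear when I normalise to total Beclin 1 in the same lane.

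The scarce quantity may be the fed phospho signal itself. If it sits near background, tiny subtraction errors could turn a fivefold response into a fiftyfold one and invent a difference between lines. More repeats would not fix that denominator.

I will compare amino-acid-free DMEM with the same medium containing amino acids, both with dialysed serum. Separate dishes without bafilomycin will supply the pulldowns at one hour, a reasonable guess at an early response, while the LC3-II dishes get the usual three hours with the drug. For each line and repeat, I will divide background-subtracted phospho-S90 by total Beclin 1, then divide starved by fed, plotting all three ratios with their geometric mean above LC3-II normalised to actin. Where the fed band is indistinguishable from background, the figure will show the normalised signals without a fold change.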